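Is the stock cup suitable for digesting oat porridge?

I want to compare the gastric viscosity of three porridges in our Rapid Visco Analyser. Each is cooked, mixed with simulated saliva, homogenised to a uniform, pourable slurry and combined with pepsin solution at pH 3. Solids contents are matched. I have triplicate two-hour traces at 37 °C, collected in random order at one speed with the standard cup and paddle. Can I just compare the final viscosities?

Best answer: A snap verdict that these runs need repeating in a modified cup would throw away suitable data. Your comparison can go ahead as planned.

The stock cup causes trouble when the sample is a chewed, cohesive bolus sitting in thin fluid. The paddle can carry that mass around unmixed. In that case, you would retain the paddle and add three slim vertical wall baffles, closing the gap to around 1 mm so that the mass has something to break on.

Your porridges, however, were homogenised to a pourable slurry before loading. There is no lump to carry, and baffles would alter the calibrated geometry for no clear benefit.

Take the final apparent viscosity from each run, calculate the mean and spread for each porridge, and compare those. Report the speed, temperature, solids content and homogenisation procedure alongside them. Traces without spikes are expected here, because no large fragments went in. Limit your conclusions to the viscosity of the homogenised digests, since these runs cannot show how quickly a mouthful disintegrates or, alone, predict glucose release.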